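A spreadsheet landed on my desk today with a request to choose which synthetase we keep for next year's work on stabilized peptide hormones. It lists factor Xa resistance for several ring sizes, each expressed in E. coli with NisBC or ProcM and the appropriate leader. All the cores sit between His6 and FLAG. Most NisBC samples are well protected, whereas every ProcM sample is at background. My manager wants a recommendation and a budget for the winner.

Hold the choice until ProcM has been retested with HA substituted for FLAG. Although the sheet seems to show many independent failures, every row shares the same tags, and those are as much a part of the substrate as the ring is. FLAG is highly charged and can leave ProcM unable to make a ring that NisBC forms readily. Supplying the right leader does not remove that obstacle.

I'll budget first for rebuilding two of the well-protected cores with HA and His6. They will run beside their FLAG counterparts, with enzyme-free controls and alanine substitutions at the ring-forming positions. I'll score each as digested signal over mock-digested signal, times 100.

If HA lifts ProcM above background, the ring-size series needs repeating with that tag before I rank the enzymes. Otherwise, I'll try a natural ProcM precursor, checking for losses of 18 Da and using fragmentation to find rings. I can't promise a rescue, since little is known about which tags ProcM accepts. Still, a few constructs cost far less than committing a year to the wrong enzyme.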